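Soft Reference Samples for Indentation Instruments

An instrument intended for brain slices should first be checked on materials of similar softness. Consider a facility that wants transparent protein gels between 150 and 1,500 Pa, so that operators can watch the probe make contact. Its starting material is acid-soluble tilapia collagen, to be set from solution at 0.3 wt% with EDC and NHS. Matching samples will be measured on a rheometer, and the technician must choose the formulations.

A hastily prepared set would cover the range unevenly, and its weakest members might never solidify properly. Common NHS:EDC molar ratios of 0.5–1 give a nonlinear response, so use 0.1 instead. Leave the collagen unneutralized to preserve clarity, and distribute EDC doses from 22 to 100 mM. Stiffness increases about tenfold across this interval. Further reagent brings a plateau without softening, whereas 10 mM yields only a thin, unstable layer. Because this guidance derives from a single collagen source, label each reference with its own batch's measured modulus.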